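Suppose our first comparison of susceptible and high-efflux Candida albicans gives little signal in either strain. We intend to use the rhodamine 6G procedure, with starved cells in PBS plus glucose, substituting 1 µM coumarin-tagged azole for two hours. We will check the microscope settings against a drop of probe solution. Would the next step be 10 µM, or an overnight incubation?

Most people would blame the optics, but your drop of probe will test those. Notice instead that both fallbacks keep a medium chosen for a different molecule. When cells are in the wrong state to accumulate a probe, pushing the exposure leaves that problem untouched, and with a bioactive probe it may create signal by injury.

You could therefore trade two dark strains for a difference that reflects drug damage. Rhodamine's buffer doesn't work for this azole, even with glucose, probably because the cells aren't growing.

Change the medium first. Grow a 1:50 dilution of overnight culture in YPAD for two hours at 30 °C, add 1 µM probe for two hours, and only then wash in PBS. The susceptible strain should light up while the other stays dark. If you need more signal, raise the dose cautiously, since 10 µM can saturate by two hours. Avoid overnight loading, because past roughly 150 minutes the drug can promote its own uptake, probably by making membranes leaky.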